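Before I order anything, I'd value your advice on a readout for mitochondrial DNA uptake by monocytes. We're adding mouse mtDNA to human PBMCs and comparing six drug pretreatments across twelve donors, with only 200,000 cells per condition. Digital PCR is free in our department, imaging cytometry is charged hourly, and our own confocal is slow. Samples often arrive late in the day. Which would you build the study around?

I'd build it around digital PCR. It's free, suits small samples, and lets you freeze late arrivals and batch all 72 conditions plus controls.

After uptake, treat with DNase, wash, isolate monocytes with CD14 beads and freeze. Expect roughly 20,000 to 40,000 before losses, which is enough. Duplex a mouse-specific mtDNA assay with human RPP30 and report copies per cell.

Before ordering in bulk, pilot one donor with vehicle, no-DNA, 4°C and DNase-predigested controls. Run dilutions, since mtDNA can saturate the partitions.

Pay for one imaging cytometry session in that pilot, using labeled mtDNA and an impermeant viability dye to count positive and leaky monocytes with each drug. If most take up DNA, slight leakage should matter little. If only a few percent do, DNA entering drug-damaged cells could mask inhibition or raise the signal, even after DNase and at 95% viability. In that case, choose doses that keep leaky cells much rarer than those taking it up, or sort intact cells.

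PCR measures average DNase-protected DNA, so confirm internalization by confocal for key conditions in two or three donors.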